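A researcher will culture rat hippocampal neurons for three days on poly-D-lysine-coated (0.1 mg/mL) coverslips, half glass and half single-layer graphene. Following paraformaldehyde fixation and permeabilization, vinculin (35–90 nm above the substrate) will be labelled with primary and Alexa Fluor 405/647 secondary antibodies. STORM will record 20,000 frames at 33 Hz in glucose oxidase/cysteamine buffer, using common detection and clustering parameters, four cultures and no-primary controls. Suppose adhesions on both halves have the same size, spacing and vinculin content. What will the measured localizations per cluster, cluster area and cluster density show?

Let's follow a dye attached to vinculin. Each time it is excited, it can emit a photon or, on graphene, pass its energy to the sheet. Strong transfer would dim its blinks below the common detection threshold and make identical adhesions look sparse. But transfer falls with the fourth power of height and is half efficient at roughly 15–20 nm. We therefore estimate a loss of roughly 3–10% at 35 nm, 1–3% at 50 nm and almost nothing at 90 nm. Alexa Fluor 647 blinks normally clear the threshold by a much wider margin.

Could preparation bring our dye closer? The antibodies can displace it by roughly 10–20 nm, but in all directions, so only a minority on the lowest vinculin will enter the strongly quenched zone. Fixation crosslinks the adhesion before permeabilization, and a sample kept wet should retain most of its height. We would need much of the vinculin layer to collapse to change the answer.

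During the ten minutes of imaging, our dye sees the same thiol and oxygen scavenger on either surface. Graphene absorbs only about 2.3% of light per pass, too little to alter excitation, switching or collection appreciably.

We should therefore measure essentially the same localizations per cluster, cluster area and cluster density on glass and graphene. Photon counts per blink may be a few percent lower on graphene, but the comparison should correctly report that the adhesions are alike.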